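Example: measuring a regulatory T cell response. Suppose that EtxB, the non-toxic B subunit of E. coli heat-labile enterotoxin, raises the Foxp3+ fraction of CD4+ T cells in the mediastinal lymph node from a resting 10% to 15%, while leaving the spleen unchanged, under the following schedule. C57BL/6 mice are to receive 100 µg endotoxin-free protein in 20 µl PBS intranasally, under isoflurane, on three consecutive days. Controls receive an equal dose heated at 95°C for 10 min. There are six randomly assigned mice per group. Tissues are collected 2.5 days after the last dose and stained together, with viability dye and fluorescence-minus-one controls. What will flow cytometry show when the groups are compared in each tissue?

The comparison depends on enough protein reaching the node's drainage area and on the heated control staying near baseline. Each dose is 5 mg/ml, or roughly 1.7 nmol of a 60 kDa pentamer at about 85 µM. This is thousands of times the nanomolar concentrations needed to bind GM1 ganglioside. Under isoflurane, part of a 20 µl dose reaches the lower airways, which drain to the mediastinal node.

That excess raises the possibility that a little surviving activity could matter, since even 1% would be 1 µg per dose. However, the pentamer comes apart at roughly 70 to 85°C, and ten minutes at 95°C is ample for a small volume. At this concentration, aggregation competes strongly with correct reassembly on cooling. Any remnant would also be diluted in airway fluid and taken up by abundant epithelial GM1. To erase the difference, it would have to reproduce most of the effect of the full dose, which is unlikely.

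Denatured protein could also provoke a response as a foreign antigen. Yet naive cells specific for one protein number roughly one in 100,000 CD4+ cells. Even hundredfold expansion in the 4.5 days since the first dose would give about 0.1%, or somewhat more with local recruitment, against a five-point effect. With no endotoxin to drive inflammation, a large bystander shift is also improbable. A control rising to 11% would still leave a clear gap.

Flow cytometry should therefore show about 15% Foxp3+ cells among live CD4+ T cells in the mediastinal nodes of EtxB-treated mice, against about 10% in heated-protein controls, with no difference between the spleens. Assuming a standard deviation of roughly 1 to 2 points, six mice per group should resolve this readily. The result indicates local regulatory T cell enrichment that depends on natively folded EtxB.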